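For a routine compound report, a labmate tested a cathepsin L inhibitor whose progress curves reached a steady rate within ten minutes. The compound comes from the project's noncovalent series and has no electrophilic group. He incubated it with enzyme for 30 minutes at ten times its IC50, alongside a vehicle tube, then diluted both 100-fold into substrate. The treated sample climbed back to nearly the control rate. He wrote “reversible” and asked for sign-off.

His design and reading are appropriate. A short preincubation misleads when a mild electrophile, such as an unsaturated ester, inhibits quickly and then takes hours to form a permanent bond. Such compounds need both short and long preincubations. This one has no electrophile to react with the catalytic cysteine, so there is no reason to add an overnight experiment. He can finish the usual analysis with the data he has.

1. He should record that the 30-minute incubation comfortably exceeded the time needed for inhibition to settle. For ordinary noncovalent binding, that is a sensible way to choose the duration.
2. He should state the concentration after dilution, which is one tenth of the IC50. For simple binding under the same assay conditions, that leaves about 90% activity, so a small shortfall from the control is expected.
3. He should confirm that the vehicle trace is linear across the measurement window, because substrate depletion or enzyme decay would distort the comparison.
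4. He should fit the curved trace to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here P is product at time t, vᵢ and vₛ are the rates at the beginning and end, and k describes how quickly activity returns. The recovery half-life is 0.693/k. If most of the recovery happened before the first few readings, he should give only an upper limit for that half-life.
5. He should divide vₛ by the rate from the vehicle tube incubated alongside it and report that fraction as the recovery.
6. He should list the enzyme, inhibitor and substrate concentrations, the dilution factor and the preincubation time so that someone else can repeat the measurement.

The report can be signed off with the conclusion that the compound inhibits cathepsin L reversibly, with nearly complete recovery on 100-fold dilution after a 30-minute preincubation.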